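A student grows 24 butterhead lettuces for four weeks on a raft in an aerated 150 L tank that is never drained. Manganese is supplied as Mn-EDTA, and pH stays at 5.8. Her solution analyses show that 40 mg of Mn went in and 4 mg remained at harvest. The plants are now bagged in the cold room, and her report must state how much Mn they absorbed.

**1. Can she report 36 mg as uptake?**

She can report it only as an upper bound. Anywhere from none to over half of the Mn leaving a solution may be absent from the plants. Large gaps occur even with chelated Mn, pH 5.8 and other nutrients balancing, and the share varies too much for a fixed discount.

**2. What should she measure?**

She should dry, weigh and analyze young leaves, mature leaves and roots separately. Uptake in mg is the sum of dry mass (kg) × Mn concentration (mg/kg) across tissues. Young leaves alone would understate it, because mature leaves can be several times richer. Roots need their own measurement, since she cannot assume they hold whatever the leaves lack.

**3. How should she interpret a shortfall?**

She should calculate recovery for several elements as (tissue uptake + final concentration × final volume) / total input. If most reach 90 to 110% while Mn falls short, she should report the missing Mn as unaccounted for. Precipitation and microbial oxidation are plausible explanations, but neither is confirmed.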